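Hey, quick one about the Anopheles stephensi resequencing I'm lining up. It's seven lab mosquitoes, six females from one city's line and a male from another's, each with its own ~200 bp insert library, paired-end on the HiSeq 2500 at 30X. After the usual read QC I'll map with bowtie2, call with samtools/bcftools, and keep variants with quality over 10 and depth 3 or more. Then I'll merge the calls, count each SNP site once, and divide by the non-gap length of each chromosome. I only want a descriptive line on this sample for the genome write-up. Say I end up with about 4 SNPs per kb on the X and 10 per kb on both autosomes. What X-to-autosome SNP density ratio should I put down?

The obvious figure is 4 divided by 10, or 0.4. What could pull it down artificially is the male, whose single X gets only about 15X coverage. But that's still far above your depth cutoff of 3, and essentially every read at one of his X variants will carry the alternative allele, so he'll lose very few calls. The six females also supply 12 of your 13 X chromosomes at full depth, and a site only needs calling in one mosquito to count. That can't come close to explaining a 60% deficit. Put down an X-to-autosome SNP density ratio of about 0.4 for these seven mosquitoes.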